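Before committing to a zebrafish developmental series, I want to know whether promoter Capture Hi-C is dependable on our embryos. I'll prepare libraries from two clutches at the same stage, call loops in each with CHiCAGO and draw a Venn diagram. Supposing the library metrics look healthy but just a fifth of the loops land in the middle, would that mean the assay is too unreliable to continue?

The usual Venn diagram counts identical fragment pairs, so it misses loops that recur slightly to one side. That understates reproducibility in mouse and human, where a fifth is ordinary for CHiCAGO. For zebrafish it is a risk to check, especially as labs get differing results.

I'll pair calls for the same bait within 20 kb, expecting partial recovery at best, then repeat with shuffled calls that preserve counts per bait and distances from baits. If real matches clearly win, I'll judge the assay using the narrowest window holding most of that gain. Otherwise, I'll use the exact figure.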